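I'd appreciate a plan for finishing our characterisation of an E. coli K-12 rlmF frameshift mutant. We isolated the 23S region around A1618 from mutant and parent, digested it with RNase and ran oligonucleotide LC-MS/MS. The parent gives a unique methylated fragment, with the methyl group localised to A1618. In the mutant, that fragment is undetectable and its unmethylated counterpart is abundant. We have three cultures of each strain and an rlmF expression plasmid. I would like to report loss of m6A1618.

Your reading is sound. An absent signal is uninformative when the assay also misses that site in wild type. That is normally the case for A1618 with RNA002 nanopore reads and ELIGOS, although the chemically identical A2030 is detected. You used mass spectrometry, and it shows methylated A1618 in your parent, so there is no such blind spot here. The abundant unmethylated fragment also shows that you recovered the region from the mutant.

Go ahead with the usual workup.

1. Extract the chromatograms for both forms of the fragment in every culture, using the same mass tolerance and integration rules. One methyl group adds about 14.016 Da, so divide that by the charge to get the expected spacing in m/z.
2. Document the assignments with retention times and annotated fragmentation spectra.
3. Calculate the apparent methylated fraction as the methylated peak area divided by the sum of both areas. If you need an absolute fraction, calibrate the two responses with synthetic standards.
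4. Estimate your detection limit by mixing parental digest into mutant digest in decreasing proportions. Run blanks between samples to exclude carryover. Results on site detection vary between labs, so this checks what your own setup can see.
5. Verify the frameshift, then introduce the rlmF plasmid and an empty vector into separate mutant cultures. Repeat the measurement. Return of the methylated fragment with rlmF alone would tie the loss to that gene.
6. Report that methylation at A1618 is present in the parent and below your stated detection limit in the mutant, and show each culture's value.

Nucleoside analysis of purified 23S rRNA is optional. You would expect about half the parental m6A, since A2030 should remain methylated, but that measurement cannot identify the affected position. Your fragment data already do.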